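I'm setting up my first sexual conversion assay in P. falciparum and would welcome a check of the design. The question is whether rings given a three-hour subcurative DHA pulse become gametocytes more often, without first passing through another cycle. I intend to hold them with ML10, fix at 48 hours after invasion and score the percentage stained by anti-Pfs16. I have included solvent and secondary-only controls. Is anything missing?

You need evidence that the stained cells develop. DHA-treated rings can yield more Pfs16-positive parasites in that cycle with no detectable gain in gametocytes. The drug may simply activate some gametocyte genes, which neither control would expose. How often this happens is poorly established, so run both readouts from the same cultures.

1. Pick a dose that leaves most parasites alive in an unblocked culture.
2. After washout on day 0, reserve an aliquot for ML10 and staining. Keep the remainder in N-acetylglucosamine.
3. Record total parasitaemia for each arm on day 1, ahead of schizont rupture.
4. On day 4, score Giemsa films for unmistakable gametocytes per red cell, leaving out doubtful round forms.
5. Divide that gametocytaemia by the day-1 parasitaemia and multiply by 100. Present the gametocytaemia alongside this rate.
6. Take later films from both arms in case treatment slowed development.

Compare the DHA-to-solvent ratios from staining and films. Unless morphology or an independent reporter also rises, describe any staining increase as marker positivity with conversion unconfirmed.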